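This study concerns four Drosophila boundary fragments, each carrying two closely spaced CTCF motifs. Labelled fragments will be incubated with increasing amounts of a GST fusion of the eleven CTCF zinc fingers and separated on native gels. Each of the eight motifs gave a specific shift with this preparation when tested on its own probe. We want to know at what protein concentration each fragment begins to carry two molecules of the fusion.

The choice of construct would be a concern if we were rejecting untested sites, because the isolated fingers can miss sites that full-length fly CTCF binds. Such negatives need retesting with full-length GST-CTCF. Here, however, every motif is already known to bind the finger fusion, so we will use it as planned. For each lane, we will measure the free, singly bound and doubly bound probe and divide each signal by their sum. We will plot these fractions against fusion concentration and report where the doubly bound band first appears.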